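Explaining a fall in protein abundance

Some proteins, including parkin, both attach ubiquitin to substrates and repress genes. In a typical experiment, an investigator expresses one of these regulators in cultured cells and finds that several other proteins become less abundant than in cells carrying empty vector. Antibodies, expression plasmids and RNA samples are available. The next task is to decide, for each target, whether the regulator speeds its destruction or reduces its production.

Move the regulator away from DNA while leaving its active site intact, by fusing a nuclear export signal (NES) to its N terminus. Mutating the catalytic cysteine is unreliable because it can abolish repression too, making an entirely transcriptional effect look like degradation.

Compare the fusion with empty vector (EV) and wild type (WT). Verify nuclear depletion by imaging and fractionation, and titrate WT to match the fusion, which may express poorly. From normalized bands, calculate R = (EV − NES)/(EV − WT). Values near zero support repression. Values near or above one show that a cytoplasmic mechanism suffices, while intermediate values suggest mixed control or incomplete export.

Measure each transcript under every construct to confirm that the fusion has lost repression. If only WT lowers the mRNA but both lower the protein, control is probably dual. Follow up with promoter assays and with binding and turnover measurements.

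Support for this design is narrow, so repeat these checks in each system. Tags can alter catalysis, and export cannot separate the activities if degradation is nuclear.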